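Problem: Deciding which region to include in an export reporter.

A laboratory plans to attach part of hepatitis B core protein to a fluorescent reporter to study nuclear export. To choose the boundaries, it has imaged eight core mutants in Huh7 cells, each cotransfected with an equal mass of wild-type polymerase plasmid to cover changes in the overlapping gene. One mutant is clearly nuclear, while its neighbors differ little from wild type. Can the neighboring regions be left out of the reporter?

Do not trim them yet. Polymerase supplied at this level tends to keep core in the cytoplasm. A strong nuclear phenotype may survive while subtler ones disappear, making the relevant region seem shorter than it is.

1. Reduce the polymerase first. For total DNA T and polymerase-to-core mass ratio r, use T × r/(1 + r) of polymerase plasmid, with r below 1/5. At 2,000 ng total, the ceiling is 333 ng. Start every construct, including wild type, at 250 ng of polymerase and 1,750 ng of core.

2. Titrate with the nuclear mutant. Leave core unchanged and add 0, 60, 125 or 250 ng of polymerase, making up the difference with empty vector. Choose a lower dose if nuclear signal drops as polymerase rises. This matters because the ceiling rests on one construct in Huh7 cells, and stronger promoters may need less DNA.

3. Establish the wild-type baseline over a few doses and times. Normal core can be substantially nuclear at 24–48 hours or at low doses. Use a common dose, time point and antibody for comparisons, and check by Western blot that expression is similar. Note whether your constructs make the large envelope protein, which can also retain core in the cytoplasm.

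4. Run each mutant alone, with low-dose polymerase and, if available, with a core-deficient helper as an alternative polymerase source. Expect the most nuclear signal with no helper. Trust shifts that agree in direction, even when percentages differ.

5. Code the samples and classify about 500 core-positive cells in each as mainly nuclear, mainly cytoplasmic or mixed. Perform three independent experiments.

6. Confirm shifts by fractionation and blotting, which may be less sensitive than imaging. Accept a cytoplasmic assignment only if it holds without added polymerase.

Then draw the reporter boundaries to include every region whose mutation consistently increases nuclear core over matched wild type.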